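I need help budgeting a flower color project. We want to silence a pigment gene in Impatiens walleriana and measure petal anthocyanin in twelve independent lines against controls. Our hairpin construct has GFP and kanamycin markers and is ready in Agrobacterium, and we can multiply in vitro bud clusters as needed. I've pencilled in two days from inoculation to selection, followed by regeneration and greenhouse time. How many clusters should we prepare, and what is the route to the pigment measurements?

Correct the two-day slot before you budget for tissue. Bud clusters of this species show no GFP expression after so brief a co-culture, and you could reach your greenhouse date with nothing to measure, wrongly blaming the hairpin. Six or seven days gives expression in approximately 30% of them.

Base your numbers on the lower yield of confirmed independent plants, which is about one per ten explants with the full procedure. Twelve lines therefore means around 120 clusters on average. Prepare some extra, and a separate batch for an empty-vector control.

First, suspend the bacteria to OD600 0.5 in half-strength MS supplemented with sucrose at 30 g/L and acetosyringone at 0.2 mM, adjusted to pH 5.4. Submerge clusters roughly 5 mm in diameter for half an hour, and remove the suspension by pipette.

Next, line 100 mm dishes with filter paper, using no agar, and add 40 µL of inoculation medium to each. Put the clusters on the paper and leave them in a dark 24°C incubator for six days. This is the wait your project depends on. The setup seems to restrain bacterial growth, though you should keep an eye out for smothered or drying tissue. If day six is inconvenient, day seven does about as well.

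After that, move the clusters onto shoot induction medium with 250 mg/L carbenicillin against the bacteria and 50 mg/L kanamycin for selection. Take the fluorescent shoots through elongation and rooting, still under selection. A glowing shoot isn't proof of an integrated construct, so identify your independent lines by Southern blot.

Finally, flower those lines beside the controls, check the target transcript, and measure anthocyanin in petals of matching age. Put six days in the calendar now and start multiplying the clusters.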